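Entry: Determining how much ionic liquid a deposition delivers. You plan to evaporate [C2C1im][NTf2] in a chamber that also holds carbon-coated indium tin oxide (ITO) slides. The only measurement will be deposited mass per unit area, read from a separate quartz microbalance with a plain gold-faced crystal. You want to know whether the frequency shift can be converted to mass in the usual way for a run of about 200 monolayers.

Use the usual conversion. The slides would need extra attention if you were interpreting droplet shapes on them. Evaporated carbon over ITO can open after an imidazolium liquid is deposited, even when XPS showed good coverage beforehand. That finding rests on SEM pictures alone, but it includes this liquid at this dose. Your signal, however, comes from a separate crystal with no carbon on it, and nothing happening to the slides' coating enters the reading.

Proceed as follows.

1. Check that the crystal is clean and oscillates steadily, and note its nominal frequency.

2. Pump down and let the crystal's temperature settle. Temperature changes shift the frequency and can be mistaken for mass.

3. Bring the source to a steady temperature with the shutter closed, and record the baseline frequency.

4. Open the shutter and log the frequency throughout the deposition.

5. Close the shutter, let the reading settle, and subtract the baseline from the final frequency to obtain Δf.

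6. Apply the Sauerbrey relation: mass per area = −C × Δf. For an AT-cut crystal at its fundamental frequency, C is about 17.7 ng per square centimeter per hertz at 5 MHz, or 12.3 at 6 MHz. The relation assumes a thin deposit that moves with the crystal, so make the routine check that damping stays small if your instrument reports it.

7. If you need the amount delivered at the sample position, multiply by the chamber's calibrated tooling factor.

If the baseline drifts, check the cooling and allow more settling time. If the reading jumps, check the contacts and replace the crystal if necessary.

This measurement calls for no SEM inspection of the slides, no coating controls and no reduction in dose. Run the deposition as planned and report the mass per area from the frequency shift.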